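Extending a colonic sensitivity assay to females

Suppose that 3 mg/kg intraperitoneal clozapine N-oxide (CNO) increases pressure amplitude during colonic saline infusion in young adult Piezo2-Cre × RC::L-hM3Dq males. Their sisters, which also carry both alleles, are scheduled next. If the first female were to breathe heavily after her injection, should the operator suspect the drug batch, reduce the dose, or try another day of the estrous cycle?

**Immediate action.** Stop dosing females and apply your humane endpoints. Ideally, cancel that session beforehand.

**Cause.** CNO acting on the engineered receptor hM3Dq in Piezo2-lineage cells kills females of this cross at 1–3 mg/kg, although males survive. Which cells are responsible is unsettled.

**Adjustments that fail.** A fresh batch acts on the same receptor. Anything over about 0.01 mg/kg produces hours of labored breathing at every estrous stage, and intrathecal delivery also impairs breathing.

**Remedy.**

1. Switch to Piezo2-Cre mice lacking the hM3Dq allele.
2. Mix 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry with 20 µL of saline. Inject the colonic muscle at four sites spanning 1 cm, 3 cm from the anus.
3. After two months, record before and after 2 mg/kg intraperitoneal CNO, watching respiration.
4. Postmortem, look for mCherry in the T13–L2 and L6 dorsal root ganglia, with none in L4.

This preparation spares female breathing, but detectably sensitizes only males. Run males alongside as positive controls, verify expression in the females, and test the sex-by-treatment interaction.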